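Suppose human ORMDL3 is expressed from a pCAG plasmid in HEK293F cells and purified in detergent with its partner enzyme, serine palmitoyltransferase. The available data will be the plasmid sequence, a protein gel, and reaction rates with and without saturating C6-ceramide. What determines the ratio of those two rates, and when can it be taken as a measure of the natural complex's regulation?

A measured rate sums the contributions of every complex in the tube, so begin with what the cells make.

Normal ceramide inhibition needs ORMDL3's N-terminus. In this system, one 14-nucleotide cloning remnant before the start codon makes most ORMDL3 run faster on a gel, apparently shortened at that end. It still binds the enzyme, so it is carried through purification. The resulting complex is about twice as active and ignores ceramide.

As a rough model, let a fraction f of the ORMDL3-bound enzyme carry the short form, and assume the two forms act independently. Let the full-length form have rate v and fractional inhibition I, which is a little over one half.

Without ceramide, the rate is v(1 − f) + 2vf, or v(1 + f).

Ceramide removes only vI(1 − f) from that total.

The observed inhibition is therefore I(1 − f)/(1 + f).

If f were 0.8, only a ninth of the true inhibition would remain. Neither a correct coding sequence nor successful assembly tells you f, and weak inhibition alone can have other causes. The method must therefore deal with the construct itself.

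1. Inspect the upstream junction for inherited bases.
2. Reclone through a restriction site that omits them all. For the known remnant, this restores one full-length band and inhibition.
3. Retain asparagine 2. Replacing it with alanine drives I itself nearly to zero.
4. To assess an old plasmid, run its product beside the clean version and a 16-residue truncation, on a gel that separates those controls. Compare rates with and without ceramide too, since gels can miss single-residue changes.
5. Keep the old plasmid if it matches the clean one in regulation and gives one full-length band. Switch if recloning removes a lower band or restores inhibition. Identify the N-terminus of any persisting lower band by mass spectrometry.

Nothing in this derivation depends on how the short form arises. An internal translation start is likely but unproven, and proteolysis is possible. In either case, remove the remnant before interpreting the ratio.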